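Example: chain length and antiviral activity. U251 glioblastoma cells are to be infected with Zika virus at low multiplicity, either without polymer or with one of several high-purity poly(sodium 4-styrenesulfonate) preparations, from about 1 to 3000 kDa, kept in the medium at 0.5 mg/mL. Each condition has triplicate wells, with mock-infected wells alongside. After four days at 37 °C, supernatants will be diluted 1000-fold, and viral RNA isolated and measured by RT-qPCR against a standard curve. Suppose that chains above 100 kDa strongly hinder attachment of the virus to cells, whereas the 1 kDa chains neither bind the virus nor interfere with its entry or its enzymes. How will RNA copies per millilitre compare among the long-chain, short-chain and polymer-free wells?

The RNA you count has to be made in infected cells, released, recovered from the supernatant and copied, so it helps to follow it along that route. At low multiplicity, most of the day-four yield comes from repeated rounds of infection. Long chains kept in the medium hinder every round, so their effect compounds. Virions they coat may stay in the supernatant and still be counted, as may leftover inoculum, but that only sets a floor, normally far below the yield of a spreading infection.

The main concern is that the polymer travels with the sample. Polystyrene sulfonate is a polyanion that can compete with RNA during isolation and inhibit reverse transcriptase and polymerase, and a clean standard curve would not reveal either loss. Long chains could therefore look antiviral simply by hiding RNA. However, your dilution comes before isolation and reduces the polymer to 0.5 µg/mL. An extraction of roughly 100 µL then contains about 50 ng, against a typical column capacity of tens of micrograms. Some will leave in the flow-through and washes, and only a fraction of the eluate enters the reaction. Modest inhibition remains possible, but it would need to cost over three cycles to mimic even a tenfold reduction, which is unlikely here. Spiking viral RNA into diluted polymer medium before extraction would confirm that.

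The dilution also thins out the RNA. A productive culture at roughly 10⁸ to 10¹⁰ copies/mL remains easy to measure, although strongly protected wells may fall below the quantification limit and should be reported that way.

Expect the long-chain wells to contain far fewer copies per millilitre, plausibly by orders of magnitude, while the 1 kDa wells read about the same as the polymer-free wells. Mock wells should be negative. That pattern would reflect a real reduction in virus production by the long chains.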